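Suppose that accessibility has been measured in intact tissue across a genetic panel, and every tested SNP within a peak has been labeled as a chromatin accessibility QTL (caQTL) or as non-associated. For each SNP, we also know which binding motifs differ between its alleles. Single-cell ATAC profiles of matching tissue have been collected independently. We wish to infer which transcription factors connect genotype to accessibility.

A quick pooled test could wrongly suggest that only tissue-wide factors matter. Let one cell type's regions hold a share p of caQTLs, where its factor raises motif disruption above background by e. Other regions contribute no excess, so pooling leaves about p × e.

Recovering e requires p = 1, so analyze each cell type's regions separately, defining them from the independent profiles. Because background varies between region sets, take the non-associated controls from those regions too. Apply Fisher's exact test per motif and set, correcting across all. Practical gains are sparsely documented, so compare against pooling.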